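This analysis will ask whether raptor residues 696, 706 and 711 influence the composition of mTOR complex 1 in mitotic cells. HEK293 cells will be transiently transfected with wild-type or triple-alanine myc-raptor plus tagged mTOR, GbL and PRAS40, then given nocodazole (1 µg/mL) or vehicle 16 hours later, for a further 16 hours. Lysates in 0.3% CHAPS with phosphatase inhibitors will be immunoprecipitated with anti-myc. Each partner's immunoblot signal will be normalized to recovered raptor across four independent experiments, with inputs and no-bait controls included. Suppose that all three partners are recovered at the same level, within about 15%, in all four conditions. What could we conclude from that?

Equal recovery would indicate that neither mitotic arrest nor loss of these three phosphorylation sites appreciably changes raptor's association with mTOR, GbL or PRAS40. This reading requires comparable inputs, clean no-bait controls and signals within the linear range.

Overexpression could undermine it if high concentrations kept a weakened interaction saturated. However, lysis dilutes the proteins, and washing removes free subunits, so a partner that had become much less stably bound should still be lost from the beads. Masking would mainly affect modest affinity changes, or changes in the rate of assembly. It is a poor explanation for full recovery of all three partners if these sites were essential for holding the complex together or triggered its disassembly.

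The straightforward reading therefore holds. We will conclude that phosphorylation at residues 696, 706 and 711 is not required for association with these partners, and that their recovery is unchanged by nocodazole arrest in this system, to within about 15%. Any effect of the sites on kinase activity remains a separate question.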